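## Larval size shows up in sarcomere length

When comparing sarcomere length between Drosophila genotypes, it is usual to image the same muscle in third instars and assume that matching the stage controls for size. But sarcomere length in relaxed body-wall muscle correlates with larval size, and this very likely holds within the third instar. Results differ between labs, so check the relationship in your own larvae.

Embryos and first instars have shorter sarcomeres than older larvae. The length of the titin Sallimus helps set sarcomere length, and rising tension on it may explain why sarcomeres lengthen as larvae grow. Age rather than size could drive the correlation, so match age too. Whether the correlation extends beyond the larval ventral-longitudinal muscles, or to size differences caused by diet or crowding, isn't established, so check in those cases as well.

## Tubby and contraction shift the baseline

Tubby larvae have shorter sarcomeres and shorter actin and myosin filaments. Use controls without Tubby, which rules out TM6B siblings carrying the marker.

Reducing contraction has the opposite effect. Sarcomeres and actin filaments lengthen after α-actinin knockdown, which slows crawling, and after silencing a muscle with shi[ts]. Each treatment affects more than contraction, but the two agree. Note whether your mutant crawls slowly before interpreting its longer sarcomeres.

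## When to match fibre length

Prepare about 20 control third instars of varied size identically, since stretching lengthens fibres and sarcomeres together. For one identified muscle, plot sarcomere length against fibre length. Multiply the slope by the difference in mean fibre length between your genotypes. This estimates how much of a sarcomere difference size alone could produce.

If that amount is appreciable beside the effect you seek, start by comparing the same muscle within a common fibre-length window, such as 400–500 µm for third-instar ventral-longitudinal muscles. This is workable, though it isn't known to be better than the alternatives. It is working if the genotypes have similar fibre lengths within the window and the remaining difference, multiplied by the slope, is small beside your effect.

If the check shows that size matters and genotype itself changes fibre length, first try fitting fibre length as a covariate. How well this corrects the comparison isn't established, and it can hide a real effect if altered sarcomeres cause the fibre-length difference. Report both adjusted and unadjusted results.

If the estimated size contribution is confidently negligible, skip the window and keep the usual comparison of the same muscle at the same stage, with non-Tubby controls. Otherwise, match or adjust for fibre length before attributing the difference to genotype.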